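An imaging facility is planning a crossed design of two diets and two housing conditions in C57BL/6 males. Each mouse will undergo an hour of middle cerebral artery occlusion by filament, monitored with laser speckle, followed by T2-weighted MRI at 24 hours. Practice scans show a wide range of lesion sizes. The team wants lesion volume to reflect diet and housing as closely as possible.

In roughly half of these animals, the carotid system alone feeds the posterior cerebral artery. Imaged volume therefore equals the intended lesion plus any posterior infarct. Customary common carotid closure can make that second term as large as the first.

Removing the term requires an open common carotid and a coating short enough, about 1.5 mm, to spare the posterior artery's origin. Preserved flow also feeds collaterals, so tie the pterygopalatine artery until reperfusion.

Because laboratories report mixed results, confirm on pilot scans that the hippocampus and thalamus are spared.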